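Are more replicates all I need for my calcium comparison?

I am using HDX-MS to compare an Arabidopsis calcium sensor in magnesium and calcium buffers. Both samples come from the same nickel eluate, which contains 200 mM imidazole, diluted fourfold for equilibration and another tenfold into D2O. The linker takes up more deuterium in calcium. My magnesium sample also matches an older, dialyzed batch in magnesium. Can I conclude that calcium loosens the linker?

Best answer: Not yet, because you are missing dialyzed protein in calcium. Your samples equilibrate in 50 mM imidazole and label in 5 mM. The older batch suggests that the magnesium state tolerates this, but says nothing about the calcium state. An additive that affects just one state stays in the difference however often you repeat the run.

Dialyze a single batch into each buffer and verify that it still binds its target. Split both preparations, and return imidazole to one half of each at your present concentrations, matching pH. Label all four in replicate.

At each time, take ΔD as linker uptake in calcium minus uptake in magnesium. Then bias = ΔD(with imidazole) − ΔD(without). With independent samples, get its standard error by dividing each condition's variance by its replicate count, adding the four values and taking the square root.

You can claim whatever increase remains beyond replicate error in the imidazole-free pair. The evidence for this artifact is limited to one membrane transporter, so your sensor may prove unaffected, in which case dilution is fine.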